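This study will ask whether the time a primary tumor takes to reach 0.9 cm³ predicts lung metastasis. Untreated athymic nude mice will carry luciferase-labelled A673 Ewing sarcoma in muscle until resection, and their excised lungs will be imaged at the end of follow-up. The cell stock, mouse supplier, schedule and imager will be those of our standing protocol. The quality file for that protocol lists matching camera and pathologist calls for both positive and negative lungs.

The natural first choice is to classify each mouse by whether its lungs emit light above background, and we will do so.

That rule fails for A673 grown in the muscle of BALB/c nudes, where roughly half of untreated animals have microscopic lung metastases that appear on stained sections but give no signal. Since laboratories get differing results, imaging should be checked against sections in the model at hand. Our quality file already supplies that comparison for the same cells, host, schedule and instrument, and it covers dark lungs as well as bright ones. This agreement holds whatever explains the misses in BALB/c nudes. We are also adding no treatment that could shrink lesions.

Lungs will therefore be called positive at the protocol's existing threshold. We will fit a logistic regression of lung status on days to resection size and report the odds ratio with its 95% confidence interval. Luminescence will be the sole lung endpoint.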